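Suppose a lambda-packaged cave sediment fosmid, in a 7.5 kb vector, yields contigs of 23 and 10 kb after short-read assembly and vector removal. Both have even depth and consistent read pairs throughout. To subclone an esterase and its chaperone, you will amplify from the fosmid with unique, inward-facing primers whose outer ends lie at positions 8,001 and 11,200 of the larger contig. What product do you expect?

Model answer: Misassembly within the contig is the natural concern, but even depth and consistent pairs argue against it.

The clone might nevertheless be several units passing as one, which makes unrelated contents seem to belong together. A two-contig fosmid can carry separate inserts between two full backbones, hidden by short-read assembly and trimming. This one could, since 33 kb plus two backbones remains packageable.

That structure misleads only when a claim reaches from one contig to the other. Both primers here lie well inside the same contig, whose gene order holds under either arrangement. A second insert elsewhere on the circle changes nothing between them.

Expect one 3,200-base product. Run the usual PCR with a proofreading polymerase and an extension time suited to 3.2 kb, check the band on a gel, and subclone it.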